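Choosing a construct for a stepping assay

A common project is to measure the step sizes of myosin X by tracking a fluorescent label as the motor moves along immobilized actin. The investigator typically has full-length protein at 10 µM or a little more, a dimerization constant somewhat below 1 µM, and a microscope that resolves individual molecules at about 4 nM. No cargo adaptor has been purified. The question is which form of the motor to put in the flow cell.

Use the native protein first, taking it from concentrated stock to imaging concentration immediately before loading. Its label should be strictly monomeric and distant from the tail. Assemble each flow cell in advance, give it its own fresh dilution, and use about 2 µM ATP so that steps can be resolved.

An equilibrium calculation predicts only a percent or two of chains in dimers at 4 nM. A new dilution, however, begins with the stock's dimeric fraction, roughly four fifths, and relaxes according to f(t) ≈ f_final + (f_stock − f_final)exp(−k_off·t). The off-rate cannot be obtained from Kd alone, and an assumed value is poor grounds for abandoning the protein. Autoinhibition likewise leaves enough active molecules to track without cargo. An engineered dimer, meanwhile, may alter the very steps being measured.

Dimer persistence is inferred, and the lifetime is unknown. Establish the usable period by following runs per actin length per minute in unbleached fields, with an aged dilution for comparison. Prompt loading cannot rescue a stock too dilute to dimerize, or dimers that separate before loading is complete.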